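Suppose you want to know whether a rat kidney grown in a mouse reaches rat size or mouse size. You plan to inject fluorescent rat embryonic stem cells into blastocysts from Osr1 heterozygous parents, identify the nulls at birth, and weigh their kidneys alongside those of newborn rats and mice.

**1. Why might there be nothing to weigh, even if rat cells can build the organ?**

Rescue requires a tail that is more than roughly 30–40% rat, and embryos rich in rat cells survive no later than E14.5, apparently owing to heart defects. Sampling at birth favours weak chimeras, which never had enough donor cells to make kidneys.

**2. How would you find out whether kidneys had formed?**

Take litters at E13.5. Note each embryo's viability, genotype and kidney count, and run its dissociated tail through a flow cytometer. Graph count against rat percentage for each genotype, including non-nulls, which occasionally lack a kidney too. Missing kidneys cannot establish failure unless your sample includes nulls above the threshold.

**3. Which size comparison should you make?**

Compare the early rudiments. Five to seven days of filter culture lets you follow their differentiation, but an explant's dimensions do not tell you its final size in an animal. Replace the birth weights with measurements of freshly dissected E13.5 kidneys, set against mouse and rat kidneys of equivalent developmental stage.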